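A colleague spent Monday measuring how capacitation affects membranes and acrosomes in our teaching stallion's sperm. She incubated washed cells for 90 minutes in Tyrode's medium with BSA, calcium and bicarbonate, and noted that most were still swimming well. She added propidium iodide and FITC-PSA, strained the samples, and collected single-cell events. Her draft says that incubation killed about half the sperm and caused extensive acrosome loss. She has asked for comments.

The draft's conclusion conflicts with her own observation, because half the sperm cannot be dead while most are swimming. In this medium, motile cells adhere by their heads and dead ones tend to stay loose. Her strainer and gate therefore discarded living sperm selectively. That can take 20–30 points off viability and exaggerate total acrosome loss. Regating cannot recover those cells, and dispersing unfixed clumps would damage membranes.

She should repeat the experiment, locking in viability first:

1. Measure motility separately, then incubate 1 mL of sperm, at one million/mL in PBS, with 1 µL of fixable red viability dye for 30 minutes in darkness.
2. Add 145 µL of 16% paraformaldehyde to fix, then wash.
3. Loosen clumps in 200 µL of 1% Triton X-100 for 10 minutes, and wash again.
4. Resuspend in 133 µL of Accumax, stain with FITC-PSA at about 37.5 µg/mL for 10 minutes, add 200 µL more Accumax, and acquire.

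Bright PSA now marks intact acrosomes, because the cells are permeabilized. I would accept the result once the viability-dye-dim percentage roughly matches or exceeds total motility.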